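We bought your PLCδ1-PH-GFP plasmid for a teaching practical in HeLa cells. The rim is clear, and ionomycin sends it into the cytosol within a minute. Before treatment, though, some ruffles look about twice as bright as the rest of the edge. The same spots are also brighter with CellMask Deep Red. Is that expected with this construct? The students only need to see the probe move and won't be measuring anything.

Yes, that's expected, and the construct is behaving as it should. Ruffles are folds of plasma membrane, so they put more membrane into each pixel and look brighter with any membrane label. CellMask lighting up the same spots tells you that there's no need to invoke extra PI(4,5)P2 there. With a clear rim and release within a minute of ionomycin, you can run the practical as it is.

Have the students choose well-spread, moderately bright cells, since very high expressers can respond sluggishly. They should focus a little above the coverslip, where the rim is sharpest, and take a picture before adding anything. An image every five seconds for two or three minutes will catch the movement nicely. Keep your current ionomycin dose and use a buffer containing calcium, because calcium entry activates the phospholipase C that breaks down PI(4,5)P2. Each group will need a fresh dish, as ionomycin is hard to wash out.

If someone asks about the bright spots, your CellMask comparison makes a good demonstration. The GFP leaves the edge while the dye stays, showing that the probe has let go and the membrane is still there. Stain just before imaging, since the dye is gradually internalized, and save one good movie for any group whose cells don't cooperate.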